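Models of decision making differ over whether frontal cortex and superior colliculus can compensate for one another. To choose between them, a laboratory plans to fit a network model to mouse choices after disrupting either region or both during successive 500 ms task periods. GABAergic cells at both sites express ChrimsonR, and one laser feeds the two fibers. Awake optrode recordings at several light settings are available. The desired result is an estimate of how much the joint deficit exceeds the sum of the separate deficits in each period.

The usual approach is to drive both sites hard and set their modeled activity to zero while the laser is on. Yet rapid trains can suppress cortex well beyond the time expected from channel and synaptic decay. The fit then attributes an interaction in a later period to the illuminated one.

Settle the stimulation rate before collecting choices. For suppressed units at each site and frequency, calculate S = 1 − (train firing rate / baseline firing rate), and measure the return to baseline. Identify each region's lowest frequency with S close to one and recovery much shorter than 500 ms. With 2 ms, 2 mW pulses, expect roughly 10 Hz for motor cortex and 20 Hz for colliculus, although these guides are provisional and the local recordings take precedence.

Run the shared laser at the lower of the two frequencies to protect timing. Report the other region as partly silenced, and enter its measured S in the model. Collect the single-region conditions at those same settings. Otherwise, subtracting the separate deficits from the joint deficit confounds compensation with unequal silencing.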